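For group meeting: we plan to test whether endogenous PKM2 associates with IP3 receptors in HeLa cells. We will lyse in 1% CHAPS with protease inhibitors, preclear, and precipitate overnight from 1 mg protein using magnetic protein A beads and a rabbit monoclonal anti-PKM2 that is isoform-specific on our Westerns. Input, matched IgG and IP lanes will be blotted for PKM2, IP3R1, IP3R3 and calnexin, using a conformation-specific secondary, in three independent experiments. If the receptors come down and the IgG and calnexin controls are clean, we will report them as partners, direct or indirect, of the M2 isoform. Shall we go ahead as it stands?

Our claim would rest on receptor bands appearing with anti-PKM2 and not with IgG, so we should consider what else could produce that pattern. Incompletely dissolved ER is one candidate, since CHAPS is mild and IP3 receptors are huge membrane tetramers. But membrane fragments should also carry abundant calnexin, and we already blot for it. Sticking to beads overnight should show in the IgG lane. Heavy chain runs close to PKM2, but our secondary handles that, and the receptors run far above it.

We might also worry about the isoform, because PKM1 can share tetramers with PKM2. HeLa cells express overwhelmingly M2, though, and we are not claiming that M1 cannot bind. Bridging through another protein is likewise covered by our wording, which allows an indirect partner.

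The harder question is whether the antibody needs PKM2 to bring the receptors down. Our Westerns show that it distinguishes denatured M2 from M1. They say little about what it captures overnight among folded proteins. A monoclonal can recognize a similar surface on an unrelated protein, and if that protein is an IP3 receptor or one of its partners, we would get precisely the result we hope for. Matched IgG has a different binding site and would stay clean, as would calnexin. Seeing both receptors is little reassurance, because they form mixed tetramers, and three repeats would simply reproduce the error. Nothing in the present design separates this from a true association.

We will therefore go ahead with one addition, running the same precipitation from PKM2-depleted HeLa cells alongside control cells. Our existing input blots will show whether depletion is deep and receptor levels are preserved. Receptor recovery should fall along with the PKM2 on the beads, whereas unchanged recovery would point to off-target capture. Cross-reaction is a risk, and probably the less likely outcome, but it would overturn the entire conclusion. We will call the receptors partners only if their recovery depends on PKM2.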